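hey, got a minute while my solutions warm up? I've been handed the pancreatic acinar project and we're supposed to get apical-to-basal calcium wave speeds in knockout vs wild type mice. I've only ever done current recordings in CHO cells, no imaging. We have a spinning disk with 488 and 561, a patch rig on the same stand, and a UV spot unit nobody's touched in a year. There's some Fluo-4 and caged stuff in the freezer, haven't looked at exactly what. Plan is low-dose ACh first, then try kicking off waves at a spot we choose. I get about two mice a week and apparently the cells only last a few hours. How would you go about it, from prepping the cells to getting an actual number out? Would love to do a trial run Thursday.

Sure! For Thursday, aim for ACh waves in one wild type mouse and leave uncaging for later. Check today that your Fluo-4 is the AM ester, since the salt needs a pipette.

Inject the pancreas with collagenase (roughly 100 to 200 U/ml) in oxygenated HEPES saline containing glucose, 0.1% BSA and 0.1 mg/ml soybean trypsin inhibitor. Digest for 15 to 25 minutes at 37 °C, triturate gently with a cut tip, and wash. Stop at small clusters, which keep their polarity better than single cells. Hold them at room temperature and load batches with 2 to 5 µM Fluo-4 AM for 30 minutes, then wash and allow 15 minutes on poly-L-lysine coverslips.

Pick bleb-free cells with tightly packed apical granules and both poles in focus. Use 488 at low power, 40x or 60x, and at least 20 frames per second, since waves can cross in under a second. Perfuse 50 nM ACh, stepping toward 300 to 500 nM if signals stay apical, as they often do at low doses.

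In Fiji, make a kymograph from apex to base, find the half-rise time at each position, and fit time against distance. The inverse slope is your speed, probably 10 to 40 µm/s. Match dose and temperature across genotypes, analyze blind, and count mice as your n, planning initially on five or six each.

For chosen spots, look for NP-EGTA AM. Try 10 to 20 µM alongside the Fluo-4 AM, flash unpatched cells apically, and compare similar-sized responses, since loading varies. Whole-cell loading of NP-EGTA can slow the spread and make it look directional, probably because the pipette keeps supplying fresh chelator.

If you want IP3 as the trigger, your patching will help: try 50 µM caged IP3 with 100 µM Fluo-4 salt in the pipette, aiming apically. That cage isn't a chelator, but dye and washout may still alter speed, so check ACh waves in patched against intact cells. Test the UV alignment on a fluorescent slide before spending a mouse on it.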